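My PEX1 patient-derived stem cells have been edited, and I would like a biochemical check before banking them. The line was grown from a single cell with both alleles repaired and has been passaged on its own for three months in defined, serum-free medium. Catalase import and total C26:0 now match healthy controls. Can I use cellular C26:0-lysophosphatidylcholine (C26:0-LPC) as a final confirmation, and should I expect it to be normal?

Yes, expect it to be near the healthy level. C26:0-LPC can remain elevated after liver-directed treatment of an animal, where corrected and uncorrected cells coexist and this minor pool need not follow total C26:0. Your culture descends from one fully repaired cell. It has no mutant neighbors or serum supplying lipid, and months of division have diluted away the original stores. Run the clone beside parental and healthy cells in the same medium, normalize to protein, and compare independent cultures. Treat a high result as a reason to check clone purity and the assay.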